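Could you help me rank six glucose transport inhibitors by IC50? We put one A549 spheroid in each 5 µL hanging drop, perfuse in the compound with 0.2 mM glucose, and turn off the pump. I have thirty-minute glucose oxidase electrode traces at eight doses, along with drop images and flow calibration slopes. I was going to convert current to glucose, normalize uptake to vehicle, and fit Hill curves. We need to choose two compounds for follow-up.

Check the uptake values before fitting any curves. Your sensor responds to the hydrogen peroxide its enzyme produces, and a still drop can store that peroxide for hours. Current may stay high even while a spheroid consumes most of its glucose. The error need not be proportional across doses, so normalizing to vehicle may leave your IC50s distorted.

First, repeat your conditions with an enzyme-free, hydrogel-coated electrode in every drop, and leave some drops without spheroids. Keep series connections few, since glucose and peroxide move between drops. Bracket runs with calibrations to catch enzyme damage. Some rigs show little interference. If enzyme-free current is comparatively small and the blanks are accurate after accounting for evaporation, go ahead as planned.

If peroxide contributes substantially, do this:

1. Collect new traces lasting hours, until the slow decay is resolved.
2. Load peroxide alone, stop the pump, and fit its decay to get kP.
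3. Use drop heights to fit V(t) = V0 − Et. Subtract background from the current and form y = I·V/V0.
4. Let the glucose amount obey dg/dt = −kg and the peroxide amount obey dp/dt = kE·g − kP·p, with y tracking p.
5. Fit y = a·exp(−kP·t) + c·exp(−kt). Your measured kP tells you which exponent is glucose, which matters because inhibition could change which is slower.
6. Remove the enzyme's consumption: kS = k − kE. For a thin coating capturing half its peroxide, kE ≈ S/(F·V0), with calibration slope S and Faraday's constant F.
7. Compute C(t) = C0·exp(−kt)·V0/V(t) and uptake kS·C(t)·V(t). Fit your Hill curves to initial uptake relative to vehicle.

Expect consistent kP among similar drops and less peroxide where spheroids are consuming glucose. Complex exponents point to transport delays and give only approximate rates.

The model presumes mixing, sensor linearity, and first-order uptake, and omits peroxide breakdown by cells. It has not been independently validated, so assay glucose in collected drops before choosing your two compounds.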